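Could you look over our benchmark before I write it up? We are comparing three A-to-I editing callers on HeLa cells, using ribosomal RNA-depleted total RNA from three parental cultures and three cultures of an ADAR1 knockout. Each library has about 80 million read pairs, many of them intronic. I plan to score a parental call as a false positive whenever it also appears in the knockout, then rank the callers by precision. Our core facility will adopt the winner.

Those intronic reads matter, because introns are where nuclear ADAR2 edits Alu repeats, and your knockout still has ADAR2. Even in non-neural cells, it can sustain nearly half of clustered editing, spread over most edited transcripts. Your scoring would count that editing as error and punish the most sensitive caller hardest.

1. Make an ADAR1/ADAR2 double knockout and sequence it alongside the other two genotypes.
2. For each caller, find clusters in the pooled parental replicates. Merge regions of the same mismatch type within 100 nucleotides and require five sites. Include T-to-C with A-to-G if you ignore strand. Benchmark isolated sites separately, since this filter drops real ones.
3. Process C-to-T and G-to-A identically, and adjust thresholds until these noise controls make up only a few percent of clusters.
4. Recount the same regions in every genotype as E = G/(A+G) over reference adenosines. Set aside poorly covered regions as unevaluable.
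5. Score a cluster as true when 1 − E(double)/E(parental) is at least 0.85, whatever the ADAR1 knockout shows. Score it as false if essentially unchanged in the double knockout, and otherwise as ambiguous. Rank the callers on these labels.
6. Use the single knockout to estimate ADAR1 dependence, [E(parental) − E(single)]/[E(parental) − E(double)], separately for introns and untranslated regions.

Results differ between labs, so check how much editing survives in your HeLa cells. Call clusters afresh in each knockout, because your accepted set lacks double knockout signal by definition. The excess of editing-type clusters over controls should vanish in the double knockout, and its size in the single knockout shows the real editing left there.

Until you have the new line, call reproducibly reduced clusters ADAR1-dependent and leave persistent ones unresolved unless variants or misalignment explain them. Report precision as a range, counting unresolved calls first as false and then as true.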